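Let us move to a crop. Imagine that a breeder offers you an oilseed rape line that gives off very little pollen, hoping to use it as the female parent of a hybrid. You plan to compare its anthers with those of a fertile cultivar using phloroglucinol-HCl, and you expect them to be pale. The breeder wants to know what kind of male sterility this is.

You may want to answer that the walls lack lignin and the pollen is locked in. Before you do, think of Arabidopsis cand1-3. Its anthers scarcely take this stain, yet their lignin autofluorescence is about normal and they open perfectly well. Little comes out because most grains have aborted. That is one mutant in another species, so for rape it gives us a reason to look.

How do we look? Take at least three plants of each line. Cut sections, stain them with toluidine blue, and cover the equivalents of Arabidopsis stages 11 to 13, from before the septum opens until the fertile control's stomium has split. Judge opening at that last point, and follow the contents all the way, because grains can be lost late. Then put whole anthers in Alexander stain.

Purple grains in an anther that never opens mean a dehiscence failure. Green, collapsed grains mean abortion, which can occur with or without a failure to open. So record the pale stain as a change in lignin content or composition, and classify the sterility from those two preparations.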